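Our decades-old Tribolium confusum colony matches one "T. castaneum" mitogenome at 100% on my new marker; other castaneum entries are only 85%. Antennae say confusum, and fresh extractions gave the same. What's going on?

Most likely that mitogenome is mislabelled and came from T. confusum. The two species are often mixed up, and GenBank names are supplied by submitters, so even a perfect match to a complete mitogenome can give the wrong species. An 85% mitochondrial match is about what you would expect between these species and far too low for variation within castaneum, so the odd record disagrees with its own label while agreeing with your beetles' antennae.

The quickest check needs no bench work. Check that the 100% hit covers your whole read, then cut that exact region from the odd record and several independently identified records of each species. Align them with your read and build a bootstrapped tree. If your read and the odd record both group with confusum, you have your answer. A little-used marker may have no correctly labelled confusum reference, leaving nothing to compete with one bad entry. If so, sequence identified confusum from another source. A RefSeq copy of the same submission doesn't count as independent support.

Also take the COI barcode region from that mitogenome and search it against BOLD and GenBank, ignoring the hit to itself. If it matches confusum from several independent submitters at around 99%, the whole record is probably mislabelled. If its COI really is castaneum, it could be a chimeric assembly from mixed material. Searching it in windows of 500 to 1,000 bases should show the identity switching between species.

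Much less likely is a mix-up in your own colony, and even takeover by castaneum wouldn't explain the 85% matches. To document the stock, sequence COI from five or so adults with the standard Folmer primers, alongside a known castaneum if you have one. Look at the eyes from below too, as the gap is roughly three eye widths in confusum and about one in castaneum. If anything still conflicts, a nuclear marker such as ITS2 or 28S gives an independent answer.

Assuming the record proves wrong, keep calling the colony confusum, exclude that accession from your reference set and note why in your methods. Send the evidence to NCBI and the submitters, and deposit your own sequence with a few voucher beetles so the next person gets the right hit.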